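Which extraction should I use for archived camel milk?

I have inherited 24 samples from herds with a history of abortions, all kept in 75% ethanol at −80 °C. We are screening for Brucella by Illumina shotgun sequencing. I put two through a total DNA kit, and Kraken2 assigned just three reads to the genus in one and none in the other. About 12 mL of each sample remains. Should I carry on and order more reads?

Change the preparation first. Nearly all the extra reads would come from the camel, so your best move is to lyse the host cells selectively and digest their DNA.

People often dismiss this for ethanol-stored milk, assuming that the nuclease will get into the bacteria as well. Yet enough bacterial DNA can stay protected for Brucella to be detectable at a few tens of cells per mL.

Mix a thawed sample and take 4 mL, which contains 1 mL of milk. Centrifuge at 16,000 × g, take off all the liquid, and suspend the pellet in 200 µL of PBS. Complete the HostZERO depletion, and only then bead beat for 3 minutes at 50 Hz in a precooled mill. Finish the kit protocol, expecting little DNA, and verify Kraken2 hits with BLAST.

Support for this is limited to one species and one kit, and some loss is possible. Try a few samples both ways, alongside negative milk with and without an inactivated whole-cell spike added before the ethanol. Adopt depletion if target reads per million climb well clear of background. Also sequence a blank for each kit, since a jump in Pseudomonadaceae may come from the reagents.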